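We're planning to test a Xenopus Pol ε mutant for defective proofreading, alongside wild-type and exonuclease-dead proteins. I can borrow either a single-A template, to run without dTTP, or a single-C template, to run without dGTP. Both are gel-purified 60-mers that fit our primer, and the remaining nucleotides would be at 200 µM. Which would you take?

They look interchangeable, but they provoke different mispairs, and an editor needn't catch all mispairs equally. The more of them it normally misses, the less you see when it fails.

Human Pol ε can show almost no benefit from its exonuclease at C. Wild type reads through about as well as the dead enzyme, largely by inserting A, which might be overlooked. That isn't seen consistently across labs, and for frog it is only a suspicion, but it could make your mutant seem proficient.

Take the A template, since A, G and T are the bases that expose proofreading in the human enzyme. Stay at 200 µM, with matched activities and DNA in several-hundredfold excess. Check first that your controls separate on it, and run them on C as well before ever relying on that template.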